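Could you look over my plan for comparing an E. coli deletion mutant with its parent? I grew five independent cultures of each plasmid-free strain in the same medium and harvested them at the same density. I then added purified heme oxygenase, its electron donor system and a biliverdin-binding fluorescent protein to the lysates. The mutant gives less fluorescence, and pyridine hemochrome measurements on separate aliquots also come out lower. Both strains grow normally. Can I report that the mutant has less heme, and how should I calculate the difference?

Go ahead with the ordinary comparison of mutant and parent, and report the ratio with its confidence interval. You need no additional strains.

An oxygenase reporter can mislead when living cells carry it. It consumes heme, may be expressed even without inducer, and can disturb two genotypes differently enough to reverse their order. A chemical assay then simply confirms the disturbed state. Your strains grew without plasmids and met the enzyme only after lysis, so it could not have altered their heme balance. These are already sensor-free cultures.

1. Subtract the fluorescence of a matched lysate reaction lacking oxygenase. This accounts for background, including any biliverdin already present.
2. Convert the corrected signal to heme using hemin standards. Check that the samples fall within the linear range and that a known spike is recovered similarly from both lysates.
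3. Divide by total protein or another consistent measure of biomass. Average technical wells so that each independent culture contributes one value.
4. Take natural logs and calculate d = mean log heme in the mutant − mean log heme in the parent. The mutant-to-parent ratio is exp(d).
5. Calculate SE = √(s₁²/5 + s₂²/5), where s₁ and s₂ are the standard deviations of the logged values. The 95% interval is exp(d ± t × SE), using Welch's degrees of freedom for t.
6. Analyze the hemochrome values the same way and show both estimates. Their sizes may differ, because the enzyme may not reach heme that is tightly bound to proteins.

If the intervals lie below one, state that the mutant contains less heme than its parent under these growth conditions. If they include one, report the lower estimate and say that the data do not establish a difference.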